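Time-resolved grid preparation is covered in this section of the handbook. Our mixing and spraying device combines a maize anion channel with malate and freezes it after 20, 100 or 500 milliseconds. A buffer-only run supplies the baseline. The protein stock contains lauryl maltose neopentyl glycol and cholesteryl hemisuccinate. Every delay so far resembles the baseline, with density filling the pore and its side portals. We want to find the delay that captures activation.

Check the stock before extending the delay. Cholesteryl hemisuccinate (CHS) can anchor in the portals with its succinate on the malate-binding arginines, so every time point may sample one lipid-blocked population.

1. Look for sterol head groups beside those arginines in the baseline map, because the site may be occupied before mixing begins.
2. Remake the stock with no CHS at any stage, changing nothing else. This is the essential step, because CHS stays concentrated in micelles and may resist even a large malate pulse.
3. Freeze a buffer control and a long malate incubation first. These endpoints show whether there is a ligand response to time.
4. Give each dataset the same symmetry-free classification around the pore and portals. Averaging smears out lipids, and backbone overlays can miss unplugging.
5. If the endpoints differ, repeat the series and follow the unplugged fraction. If omitting CHS has no effect, try membranes and voltage.

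Support for this mechanism is limited to one channel, so let the endpoints decide whether it applies here.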